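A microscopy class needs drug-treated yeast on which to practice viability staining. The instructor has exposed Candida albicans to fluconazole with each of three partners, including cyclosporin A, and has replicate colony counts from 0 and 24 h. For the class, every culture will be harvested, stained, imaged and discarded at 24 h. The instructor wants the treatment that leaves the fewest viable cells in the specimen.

A hasty reading would go wrong by calling the best first-day treatment a lasting killer, since survivors of fluconazole plus cyclosporin A can regrow by 72 h. Claims about sustained killing need counts from that later time. These specimens, however, are used up at 24 h, so later recovery has no opportunity to occur. The ordinary comparison is correct. Calculate log₁₀(CFU at 0 h) − log₁₀(CFU at 24 h) for each culture, average the replicates, and prepare the class material with the treatment that gives the largest reduction.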